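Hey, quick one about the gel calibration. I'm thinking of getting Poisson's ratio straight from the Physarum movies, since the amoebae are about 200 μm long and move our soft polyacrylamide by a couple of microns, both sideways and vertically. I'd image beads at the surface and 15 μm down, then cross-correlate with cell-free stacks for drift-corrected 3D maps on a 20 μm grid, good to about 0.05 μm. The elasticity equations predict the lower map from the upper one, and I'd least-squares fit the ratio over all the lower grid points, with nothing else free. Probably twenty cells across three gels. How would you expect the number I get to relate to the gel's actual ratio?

In a linear elastic gel of known thickness bonded to glass, the full 3D displacement at the surface fixes the displacement everywhere below. Young's modulus cancels out of that relationship, leaving Poisson's ratio to govern how sideways and vertical motion carry into the depth. A 200 μm cell produces deformations broad enough to remain strong 15 μm down, and your 20 μm grid should sample those adequately.

I did wonder about noise in the upper map, because least squares treats that map as exact, which can bias a fit. But 0.05 μm against a couple of microns is only a few percent, and that bias scales roughly with its square. Meanwhile, changing the ratio by 0.1 should shift the lower map by very roughly a tenth of a micron where deformation is strong, and you have dozens of grid points for each of twenty cells.

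So I'd expect your number to land close to the gel's actual ratio under that loading, probably within a few hundredths. Fit each cell separately and report the mean and spread across the three gels.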